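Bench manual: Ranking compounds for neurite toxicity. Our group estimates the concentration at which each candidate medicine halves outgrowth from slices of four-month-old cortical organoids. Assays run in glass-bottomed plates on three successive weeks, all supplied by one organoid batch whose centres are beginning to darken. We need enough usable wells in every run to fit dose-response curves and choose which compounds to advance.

1. **Reserve intact organoids for each week.** Slicing the entire batch at once seems efficient and limits necrosis, but slices stored floating can stop adhering within days. Empty wells could then masquerade as toxicity.
2. **Finish the plates before each cutting session.** This prevents delays. After overnight 0.1 mg/mL poly-D-lysine, rinse and dry. Apply equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for one hour at 37°C, then rinse with saline.
3. **Cut, recover for 1–3 hours, and plate on a single day.** Use 200–250 µm slices. This short interval is your main protection against losing wells.
4. **Accept dead centres when the perimeter is healthy.** They commonly fall out, and the resulting rings still take hold and grow.
5. **Confirm attachment at the day-two feed, before dosing.** This keeps plating failures out of the curves.
6. **Measure with a neuronal stain.** Astrocytes also grow out and would distort the ranking.

No firm maximum holding time is known. Before relaxing step 3, try delayed and freshly cut slices from this batch in untreated wells.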